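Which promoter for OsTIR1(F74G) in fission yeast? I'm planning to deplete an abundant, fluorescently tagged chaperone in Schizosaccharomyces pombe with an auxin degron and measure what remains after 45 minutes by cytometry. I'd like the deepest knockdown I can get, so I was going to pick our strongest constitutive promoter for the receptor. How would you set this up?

Start with a single copy under a moderate promoter. For abundant targets in budding yeast, ADH1 already makes this receptor non-limiting. The stronger TDH3 depletes no better, can increase loss before auxin, and sometimes leaves a larger fraction behind. In fission yeast, treat that as a risk to check.

Measure tagged strains with moderate, strong and no receptor expression side by side, before induction and at 45 minutes. Subtract background and divide by the no-receptor signal. Choose the strong promoter only if it leaves less chaperone with acceptable loss in untreated cells.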